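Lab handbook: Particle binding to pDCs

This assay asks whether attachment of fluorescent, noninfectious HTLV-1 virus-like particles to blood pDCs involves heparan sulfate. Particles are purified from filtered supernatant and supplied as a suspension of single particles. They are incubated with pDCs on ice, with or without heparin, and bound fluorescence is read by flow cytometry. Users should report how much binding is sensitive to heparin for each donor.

The particles here are free in suspension, with no producer cells or surface matrix. Heparin may fail to compete, and even promote adhesion, when HTLV-1 is embedded in intact biofilm. This preparation has no such matrix to shield particles or be bridged, so run an ordinary competition assay.

1. Preincubate equal particle amounts with buffer or a heparin dilution series, so that the competitor can occupy binding sites first.
2. Add equal numbers of pDCs from one donor to each tube, because baseline binding varies between people.
3. Keep the tubes on ice, which limits uptake and keeps the readout focused on attachment.
4. Wash all tubes identically and gate on live, single CD123-positive cells, since dead cells bind particles nonspecifically.
5. Subtract the fluorescence of pDCs given no particles, to remove background.
6. Calculate percent inhibition as 100 × (1 − treated signal / buffer signal), so that donors share a scale.
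7. Read a dose-dependent fall as competition, consistent with heparan sulfate attachment, because heparin has direct access to these particles.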